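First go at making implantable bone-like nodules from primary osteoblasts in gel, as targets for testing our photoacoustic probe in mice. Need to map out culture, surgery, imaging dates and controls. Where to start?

Plan to finish imaging within three weeks of implantation, because without an osteoinductive factor such as BMP-2, mineral made in culture can resorb under the skin by about week 5. Timing varies with cells and gel, and collagen may hold it longer, so start with a pilot of about four to six mice, with weekly CT through week 5. Before that, test a nodule in a tissue phantom. Mineral absorbs weakly in the near infrared, so you may need a bone-binding dye.

- For culture, seed neonatal mouse calvarial osteoblasts at about 2 to 5 million/mL in 50 µL collagen gels. Grow for three to four weeks in alpha-MEM with 10% serum, 50 µg/mL ascorbate and 2 to 5 mM beta-glycerophosphate. Confirm mineral by micro-CT and alizarin red on spares.
- For surgery, get ethical approval and use syngeneic hosts, ideally albino because melanin interferes. Under isoflurane with analgesia, place one gel in each flank, away from the sutured incision. Avoid metal clips.
- Image at days 7, 14 and 21, with matching CT and a day 0 CT baseline. Acquire before probe injection and at roughly 1, 4 and 24 hours afterwards.
- For controls, use a contralateral unmineralized gel, a hydroxyapatite gel as a positive, and an untargeted probe. Confirm with undecalcified histology at the last imaging session.

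If you only need a mineral target, cell-free hydroxyapatite gels are faster and more reproducible. For a lasting target or vascularized bone, add BMP-2 at implantation, in the gel or a ceramic scaffold, and allow four to eight weeks for bone. Switch to alfalfa-free chow if you'll also check fluorescence.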